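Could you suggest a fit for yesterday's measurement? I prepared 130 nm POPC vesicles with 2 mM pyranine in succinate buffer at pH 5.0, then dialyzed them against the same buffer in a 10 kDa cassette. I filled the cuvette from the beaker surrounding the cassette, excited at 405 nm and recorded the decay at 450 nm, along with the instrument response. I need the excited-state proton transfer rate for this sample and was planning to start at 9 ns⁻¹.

Your starting value is right. Pyranine can slow to roughly half that rate when the signal comes from dye enclosed in vesicles, probably because it interacts with the inner leaflet. You sampled the beaker, however, and the cassette retains vesicles while letting free dye through. Your cuvette therefore holds pyranine in buffer, with no bilayer to interact with.

Fit the initial decay using your instrument response, let the rate float from 9 ns⁻¹, and keep the recombination tail separate. Accept a time constant near 110 ps as normal free-dye behavior.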